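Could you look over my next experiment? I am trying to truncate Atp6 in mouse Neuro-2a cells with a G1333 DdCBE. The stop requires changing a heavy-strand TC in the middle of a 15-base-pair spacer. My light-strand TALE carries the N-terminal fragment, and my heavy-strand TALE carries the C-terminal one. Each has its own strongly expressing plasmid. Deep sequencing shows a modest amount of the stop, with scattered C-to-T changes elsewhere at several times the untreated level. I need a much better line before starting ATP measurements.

Most people would transfect more plasmid, but that encourages stray edits and leaves the likely cause untouched. Your orientation probably favours the wrong strand.

First, move G1333-C to the light-strand TALE, opposite your cytosine, and G1333-N to the heavy-strand TALE. Compare this with your current pair after a week, since the advantage needs measuring at each site.

Then reduce the winner's expression by inserting a hammerhead ribozyme between the stop codon and polyadenylation signal, joining the monomers with T2A, or both. Expect stray editing to approach background, and confirm that enough Atp6 editing remains.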